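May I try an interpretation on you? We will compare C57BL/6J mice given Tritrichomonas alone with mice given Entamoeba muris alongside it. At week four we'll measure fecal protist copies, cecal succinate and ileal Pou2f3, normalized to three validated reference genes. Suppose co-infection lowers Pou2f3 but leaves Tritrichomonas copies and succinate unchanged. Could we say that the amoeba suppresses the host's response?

People will ask first about a drifting reference gene, but three validated ones make that unlikely.

Your argument works by elimination, and the alternative of fewer organisms is being eliminated with a sample taken downstream of their home. What washes out of a site can remain steady as the community there contracts. Any effect of that contraction then gets assigned to whichever explanation is left.

In your mice, feces may mostly report shedding and underrepresent protists in mucus. The error would favour suppression, even if the host were responding normally to a smaller population. Unchanged succinate doesn't rescue the argument. Cecal succinate follows burden only weakly and can stay high when tuft responses fall, while clarified supernatant may not distinguish the groups at all.

With this co-infection, similar fecal copies can conceal a lower cecal burden, and cecal burden is what ileal tuft transcripts track. On your proposed data, you could write only that tuft marker expression was lower despite similar shedding, naming reduced cecal burden as the leading untested explanation.

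To go further, run ribosomal DNA qPCR on about 150 mg of cecal contents per mouse, since ileal contents give unreliable results. Fit Pou2f3 against cecal copies, group and sex. A gap at comparable burdens would suggest an additional mechanism. If the groups share a line, say that the weaker response was associated with lower cecal burden, which neither proves causation nor excludes suppression.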